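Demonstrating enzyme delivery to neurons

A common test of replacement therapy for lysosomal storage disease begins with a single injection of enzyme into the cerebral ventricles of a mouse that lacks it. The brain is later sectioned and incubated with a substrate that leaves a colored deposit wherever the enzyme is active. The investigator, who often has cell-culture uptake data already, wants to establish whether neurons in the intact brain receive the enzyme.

For β-galactosidase, allow at least 48 hours between injection and collection. Cultured cells stain within hours and cerebrospinal fluid clears rapidly, which makes a next-day endpoint look sensible. Neither fact describes accumulation in neurons within tissue. During the first day the deposit is mainly perivascular, and hippocampal neurons need about another day to become visible.

Place the principal group at 48 hours and any additional group at 72 to 96 hours as a precaution. Waiting probably sacrifices little. The fraction of activity surviving is 2^(−t/H), where t is elapsed time and H is the intracellular half-life. The fibroblast half-life of about nine days would leave roughly three quarters after four days.

Assess vessels and neuronal layers separately against wild-type and untreated knockout sections. Staining confined to vessels calls for a later endpoint before any change of dose. A Western blot dominated by the mature form, about 20 kDa smaller than the precursor, supports lysosomal delivery.

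These timings are based on sparse evidence. Pilot several days when using other enzymes, species or routes.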